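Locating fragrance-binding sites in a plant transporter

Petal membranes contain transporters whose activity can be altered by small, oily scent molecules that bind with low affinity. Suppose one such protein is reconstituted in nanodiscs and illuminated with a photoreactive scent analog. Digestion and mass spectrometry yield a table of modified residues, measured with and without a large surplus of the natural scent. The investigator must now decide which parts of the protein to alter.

Adducts form where the analog resides during illumination. A weak natural ligand may fail to evict it, or may bind beside it, even at hundredfold excess. Reduced labeling therefore strengthens a candidate, whereas unchanged labeling settles nothing. Measure each peptide's labeled fraction over a concentration series, and rank early saturation above linear growth. Pursue saturating but unprotected candidates where structures, simulations or transport assays agree, searching within one or two helical turns for the pocket. The frequency of such sites is unestablished, so use any independently located site to check the ranking.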